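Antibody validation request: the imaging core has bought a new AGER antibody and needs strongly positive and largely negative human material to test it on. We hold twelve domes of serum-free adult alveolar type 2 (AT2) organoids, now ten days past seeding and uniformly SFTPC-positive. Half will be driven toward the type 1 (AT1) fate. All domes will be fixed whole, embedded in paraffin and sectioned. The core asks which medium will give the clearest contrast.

AGER staining arises when AT2 cells turn on an AT1 program. Inhibiting LATS activates YAP, which drives that program, while removing Wnt activators and growth factors takes away support for the AT2 state. Together these changes give strong AGER and eliminate SFTPC staining.

That combination can leave adult organoids compact, vacuolated and difficult to dissociate intact. When live single cells are required, we therefore add the inhibitor to complete expansion medium and accept a mixed culture. These domes will be fixed whole, so no cell has to survive digestion. Use the standard withdrawal recipe.

1. Assign six domes to differentiation and keep six in expansion medium, using separate wells. A shared starting culture makes the sections comparable.
2. Rinse the differentiation wells with basal medium to reduce carryover of expansion factors.
3. Add medium lacking CHIR99021 and growth factors but containing a LATS inhibitor. TRULI at 10 µM is a reasonable starting dose for activating YAP.
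4. Feed both groups every two to three days for about a week to replenish nutrients and inhibitor. Small, dense organoids in the treated wells are no reason to change course.
5. Fix both groups in 4% paraformaldehyde for the same length of time, since fixation affects antibody binding.
6. Set the organoids in agarose, then process into paraffin and section. The agarose keeps small specimens from being lost.
7. Stain both groups together for AGER and SFTPC, with identical antigen retrieval. Include an established AGER antibody to confirm induction and a section without primary antibody to reveal background.
8. Image at matched settings so that brightness can be compared. Expect strong AGER with little or no SFTPC in treated organoids, and the reverse in controls.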